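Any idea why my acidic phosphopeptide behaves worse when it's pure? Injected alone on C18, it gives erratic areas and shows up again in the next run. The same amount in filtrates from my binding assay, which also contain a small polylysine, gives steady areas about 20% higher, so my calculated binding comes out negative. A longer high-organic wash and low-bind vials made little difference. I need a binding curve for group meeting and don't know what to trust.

Your phosphopeptide is probably sticking to steel in the HPLC, while polylysine shields it, possibly by ion pairing. The pure standards therefore read low, so trust the filtrate areas more.

1. Add the same polylysine spike to every standard and filtrate, after filtration so binding can't shift. Try 75 µg/mL, then compare higher levels to check that the response is constant. Confirm that vials stay clear, the peaks separate and a polylysine blank after the top standard is clean. Alternatively, make standards in peptide-free polylysine filtrate.

2. Add polylysine to your no-binder control after filtration too. If its area steadies and rises about 20%, that explains the negative binding.

3. If carryover persists, inject 20 to 50 mM citrate between runs, or use a metal-free column.

For group meeting, spike and rerun retained filtrates against the matched standards and call the curve preliminary. If polylysine is your intended binding partner, though, its passage through the filter means bound peptide may pass too, and you'll need a tighter membrane or larger polylysine.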